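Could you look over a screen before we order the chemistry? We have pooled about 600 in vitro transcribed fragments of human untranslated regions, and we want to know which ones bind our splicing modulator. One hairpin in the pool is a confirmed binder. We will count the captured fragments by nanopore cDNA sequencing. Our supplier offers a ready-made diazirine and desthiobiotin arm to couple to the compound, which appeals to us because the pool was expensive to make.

Counts from a photocapture screen reflect contacts made by every part of the probe during irradiation. Desthiobiotin or its linker seems to have a weak affinity for RNA, so that arm could pull down fragments throughout your pool and mask the binders, whatever sequencer you use. Your hairpin might still respond convincingly to competitor. I would decline the arm and install the tag after the light step, even though you will sacrifice around half of your sample.

First, commission two diazirine probes with short terminal alkynes, one with your modulator and one without it.

Second, refold 5–10 µg of pool per reaction and keep a measured input fraction, f. Allow 30 minutes with probe, give 15 minutes of 365 nm light, and ethanol-precipitate.

Third, add 0.1 mM desthiobiotin azide with 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. Hold at 37 °C for 60 minutes and reprecipitate.

Fourth, give the denatured RNA an hour on streptavidin beads. Use two washes of 1% SDS, two of 50 mM NaCl buffer and two of 500 mM NaCl buffer. Release it with 95% formamide and 10 mM EDTA (95 °C, five minutes), and clean it on a column.

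Fifth, pilot this across 10–100 µM probe. Assay the hairpin and two nonbinding fragments by RT-qPCR, calculating percent input as 100 × f × 2^(Ct_input − Ct_pulldown). Favour the widest hairpin-to-nonbinder ratio, as extra probe also adds background. Look for near-zero capture without the modulator, and for competition that spares the nonbinders.

Finally, sequence three replicates of each probe and contrast them. Shortlist fragments at log₂ fold change above 0.5 and adjusted p below 0.05, and retest them with free modulator.

I am extrapolating from a single bacterial riboswitch system. If you must use the supplier's arm, first demonstrate that it captures little RNA without your compound at the intended dose.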